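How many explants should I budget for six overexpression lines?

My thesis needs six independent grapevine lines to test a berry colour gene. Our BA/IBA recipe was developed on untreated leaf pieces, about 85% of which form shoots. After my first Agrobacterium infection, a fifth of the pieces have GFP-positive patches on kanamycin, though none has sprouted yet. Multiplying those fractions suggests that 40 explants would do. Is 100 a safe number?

You cannot budget from that product. Regeneration of untreated leaves can hugely overpredict regeneration of infected cells under selection, and your recipe might yield nothing at any scale.

First measure independent GFP-positive shoots per inoculated explant on several media under kanamycin. Compare IAA with IBA, each at 0.1–0.5 mg/L in 0.1 steps, against BA at 1.5–3.0 mg/L in 0.5 steps. Swapping the auxin can work where extra IBA does nothing. If leaves are scarce, concentrate on 2.5 mg/L BA with 0.4 mg/L IAA, plus a small control on your recipe. Include neighbouring doses, since that optimum is thinly supported and may vary with cultivar. Hold each combination from preculture until shoots form.

Use about 3/p explants per treatment, where p is the success rate. At 2%, 150 give a 95% chance of at least one shoot.

Then budget from the winner, allowing for most shoots failing to become plants. Even at an optimistic 2% of explants giving confirmed plants, six lines take 300 explants on average.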